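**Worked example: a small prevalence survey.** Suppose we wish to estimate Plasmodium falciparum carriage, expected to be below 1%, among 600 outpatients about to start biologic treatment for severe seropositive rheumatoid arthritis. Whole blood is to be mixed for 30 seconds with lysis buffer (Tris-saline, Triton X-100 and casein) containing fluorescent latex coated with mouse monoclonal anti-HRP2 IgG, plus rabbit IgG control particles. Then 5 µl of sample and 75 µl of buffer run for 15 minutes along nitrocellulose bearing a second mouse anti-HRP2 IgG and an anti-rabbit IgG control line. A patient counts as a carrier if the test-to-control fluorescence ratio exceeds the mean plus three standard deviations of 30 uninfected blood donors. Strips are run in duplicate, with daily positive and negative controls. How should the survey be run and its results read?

Lysis releases HRP2, which binds the latex and anchors it at the test line. However, plasma travels with it, and most of these patients have rheumatoid factor. This can bind mouse IgG on both particle and membrane, forming a sandwich without HRP2. Casein and Triton supply no competing IgG. Rheumatoid factor can also clump the rabbit IgG particles or divert them to the test line, lowering the control signal and further inflating the ratio.

Healthy donors largely lack this interference, so their cutoff will be too low, and duplicates will simply agree. Fewer than six true carriers are expected, whereas an illustrative 5% interference rate would produce 30 false ones. Bilirubin and lipids matter much less, because blood is diluted sixteenfold and shared optical effects largely cancel in the ratio.

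As planned, the survey will probably overestimate carriage, with most positives false. Add excess nonimmune mouse IgG or a heterophile blocker, replace the rabbit control system with chicken IgY and anti-IgY, and reset the cutoff using PCR-negative patients with high rheumatoid factor, checking that spiked HRP2 remains detectable. Count only PCR-confirmed positives. Because strips miss low-density and HRP2-deleted infections, pooled PCR on all 600 would give the better prevalence estimate.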